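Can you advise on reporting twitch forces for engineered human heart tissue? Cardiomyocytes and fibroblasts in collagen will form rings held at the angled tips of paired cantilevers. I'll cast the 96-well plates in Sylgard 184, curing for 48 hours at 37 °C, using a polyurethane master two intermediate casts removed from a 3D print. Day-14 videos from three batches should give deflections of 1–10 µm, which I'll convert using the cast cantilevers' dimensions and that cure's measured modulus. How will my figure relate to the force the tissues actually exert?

If your forces turned out wrong despite clean videos and consistent batches, the likeliest culprit would be the stiffness used to convert deflection, since every well shares that assumption. Repeated moulding can shrink or round features, and stiffness depends on the cube of both length and bending thickness, so a 5% error in either gives about 15% in force. But you are using the cast cantilevers' dimensions, which already include those changes. Only your measurement error remains.

A subtler possibility is that the cantilevers cure differently from the piece used to measure modulus. Printed resins can inhibit platinum-cured silicone, and thin features would suffer most. Your print is two casts away from the master, though, so carryover should be slight. Some polyurethanes also inhibit curing, but a serious effect would usually show as tacky or torn tips. Sylgard cured at 37 °C is softer than a hot cure, which your measured modulus covers, and further stiffening over two weeks should be modest.

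The remaining question is where the load acts. A ring sliding along a straight post can change the effective stiffness severalfold, but your angled tips hold it at a defined position. Deflections of 1–10 µm should also be well within the linear range for cantilevers of this general scale, provided your calculation uses their actual shape and loading point.

Your figure should therefore be a fair estimate of the twitch force the tissues exert, with a rough absolute uncertainty of 20–30% and no clear bias in either direction. Comparisons between groups should be tighter, although the 1 µm twitches will need subpixel tracking. Report it as active force above resting tension under this cantilever load, giving the stiffness and pacing conditions. Use one cantilever's deflection times its stiffness, or average the pair, since both carry the same tension.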